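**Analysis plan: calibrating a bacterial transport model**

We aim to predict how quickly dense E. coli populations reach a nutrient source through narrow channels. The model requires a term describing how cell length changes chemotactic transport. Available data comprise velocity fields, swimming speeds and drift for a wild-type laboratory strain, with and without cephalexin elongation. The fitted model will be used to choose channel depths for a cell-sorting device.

**Establish which data can be fitted.** Cephalexin elongation can substantially increase Antigen 43-mediated aggregation. A length term fitted to clumping cells would absorb adhesion and carry an error of unknown size and sign into every device prediction. Neither normal single-cell motility nor dilute normalization excludes this.

1. We will examine both preparations microscopically at maximum density and residence time. Existing data will qualify only if both remain dispersed.
2. If Antigen 43 causes clumps, we will collect new data at both lengths in Δflu. Untreated mutants must reproduce parental chemotaxis and collective motion, and elongated mutants must swim normally and stay unclumped. Fitting will wait until these conditions hold.

**Derive the inputs.**

3. We will cover volume fractions of roughly 0.0005 to 0.1 at several depths, determining density locally and verifying gradients with dye.
4. From the Fourier-transformed velocity ṽ and field area A, we will obtain E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩). Collective amplitude will be E at the high-density peak wavenumber, less its dilute value.
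5. We will measure speed v₀ at every density. Differential dynamic microscopy of long cells will use only the low-q plateau, since higher q underestimates speed.
6. We will divide drift by motile fraction and v₀², then normalize to each length's dilute coefficient. Those baselines will be retained for absolute predictions.

**Fit and test the model.**

7. We will plot the normalized coefficient against amplitude. If both lengths share a curve, length will enter the density dependence through collective flow.
8. We will not force amplitude to increase with length. Without adhesion, longer cells may produce weaker flow structure in deep channels and similar structure in shallow ones. Because evidence is limited, we will test predictions at a depth withheld from fitting and will not extrapolate to long filaments or surface swarms.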